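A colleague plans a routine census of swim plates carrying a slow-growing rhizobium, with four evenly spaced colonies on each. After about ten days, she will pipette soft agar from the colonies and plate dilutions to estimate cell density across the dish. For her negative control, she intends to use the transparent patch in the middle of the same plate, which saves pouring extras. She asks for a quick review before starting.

The control needs changing, because that patch may be crowded with live bacteria. With Bradyrhizobium diazoefficiens USDA 110 in soft peptone, yeast extract and arabinose agar, the clear centre between four colonies carries about 10⁸ CFU/ml, and even agar 4 mm outside them carries about 10⁷. Similar numbers on her plates would look like contamination or be subtracted as background.

She should dilute and plate the middle patch and the surrounding clear agar as samples in their own right, with a fresh tip for each. Approve the plan once an uninoculated plate serves as the negative control.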